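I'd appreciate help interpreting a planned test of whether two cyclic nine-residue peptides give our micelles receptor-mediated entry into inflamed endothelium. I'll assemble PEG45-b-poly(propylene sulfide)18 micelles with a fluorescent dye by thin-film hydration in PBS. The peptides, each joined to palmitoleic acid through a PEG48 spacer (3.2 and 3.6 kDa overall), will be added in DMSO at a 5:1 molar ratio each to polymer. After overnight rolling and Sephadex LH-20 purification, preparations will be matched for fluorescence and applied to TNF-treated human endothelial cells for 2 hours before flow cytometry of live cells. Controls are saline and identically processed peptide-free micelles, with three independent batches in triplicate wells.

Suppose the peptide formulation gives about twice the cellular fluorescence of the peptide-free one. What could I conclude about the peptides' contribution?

What separates these two preparations besides the peptide sequences? I estimate the polymer at roughly 3.4 kDa, so five equivalents of each conjugate add 34 kDa per chain. The mixture is therefore about 90% peptide-PEG-lipid by mass. A few percent might leave the micelles intact, but a tenfold excess of single-tailed amphiphile will probably form quite different mixed micelles, conjugate-rich assemblies or both. I wouldn't rely on LH-20 to correct this, since assemblies elute together and even the free conjugates are near its exclusion limit.

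Does matching fluorescence cancel the difference? It equalizes brightness in the tube, but not particle number, quenching or dye retention. Excess lipid conjugate can also insert into cell membranes and, if the dye is not covalently attached, help transfer it. Such effects could readily give a twofold change, and flow cytometry counts surface fluorescence too.

I could conclude only that this formulation gives more cell-associated fluorescence, without attributing that to peptide recognition or entry. I would first check whether 5 mol% was intended, then measure size and incorporation. The decisive comparison is with scrambled cyclic peptides on the same PEG-lipid at equal loading, supported by receptor blockade or free-peptide competition, with surface quenching or confocal imaging to establish internalization.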